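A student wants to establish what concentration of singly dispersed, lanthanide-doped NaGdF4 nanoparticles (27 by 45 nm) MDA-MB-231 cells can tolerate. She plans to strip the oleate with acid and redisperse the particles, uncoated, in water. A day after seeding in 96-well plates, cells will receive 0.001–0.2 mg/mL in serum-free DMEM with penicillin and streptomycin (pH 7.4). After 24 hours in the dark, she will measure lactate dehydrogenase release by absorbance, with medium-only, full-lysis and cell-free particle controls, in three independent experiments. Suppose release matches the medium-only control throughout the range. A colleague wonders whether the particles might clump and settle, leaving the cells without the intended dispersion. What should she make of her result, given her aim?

She cannot conclude that the cells tolerate 0.2 mg/mL of singly dispersed particles. Her colleague is very likely right, so the result shows only that the material, probably as settled aggregates, caused no detectable membrane leakage in 24 hours.

Acid-stripped particles stay apart in slightly acidic water because their bare surfaces are positively charged. DMEM removes that protection. Its pH lowers the charge, its roughly 0.15 M salt screens the repulsion, and its phosphate, at about 1 mM, binds strongly to surface lanthanide ions. With neither a coating nor serum protein to keep them apart, the particles should begin clumping soon after mixing, fastest at the highest concentrations.

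This changes the exposure substantially. As a rough estimate, a single particle of this size settles less than a millimetre a day and is continually redistributed by diffusion, whereas micrometre-sized clumps can fall through the few millimetres of medium within hours. The cells may therefore receive more mass than they would from a stable dispersion, but in a form with less accessible surface and different uptake. Those effects can push toxicity in opposite directions, so the result is not even a dependable conservative limit for single particles.

Her controls do not address this. They establish background release, maximum release and optical interference, and the same aggregation would occur in all three experiments.

She should measure particle size by dynamic light scattering in the actual medium at 37°C, immediately after mixing and over 24 hours, and check for sediment. A good dispersion in the water stock is not enough. To keep the particles separate, she will probably need a firmly anchored coating, such as PEG-phosphonate. She can then confirm stability and repeat the assay, reporting the tolerated concentration as applying to that coated formulation.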